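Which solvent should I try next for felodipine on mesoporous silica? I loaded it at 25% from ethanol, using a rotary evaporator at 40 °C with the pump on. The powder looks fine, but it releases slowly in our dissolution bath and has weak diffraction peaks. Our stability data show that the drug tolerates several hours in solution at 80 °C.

Such peaks probably arise when a cool solution saturates and deposits crystals before the drug is adsorbed. Temperature can matter more than solvent, so raise it before changing solvent or loading. Boil off your ethanol at atmospheric pressure, about 78 °C, with the evaporator vented. Once no liquid is visible, dry below 10 mbar for 30 minutes. Heating under vacuum is no substitute, because low pressure keeps the liquid cool. The evidence comes from fenofibrate, so check the new felodipine powder against your old one by diffraction and non-sink dissolution.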